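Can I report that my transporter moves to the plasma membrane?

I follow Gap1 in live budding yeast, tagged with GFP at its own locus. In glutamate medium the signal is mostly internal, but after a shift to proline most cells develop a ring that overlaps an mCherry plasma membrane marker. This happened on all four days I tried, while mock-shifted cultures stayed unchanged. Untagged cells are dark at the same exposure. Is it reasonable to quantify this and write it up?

Yes, go ahead. A surface ring in budding yeast deserves particular suspicion when the protein is fused to mTagBFP2, which can produce false plasma membrane signal that varies from one experiment to another. Such a result needs repeating with a different fluorescent protein. Your fusion uses GFP and your marker uses mCherry, so that concern does not apply and gives you no reason to rebuild the strain.

Your controls answer the usual questions. The untagged cells exclude autofluorescence, the marker places the signal at the plasma membrane, and the mock shifts on four days tie the change to the medium. The result also fits Gap1's known behavior on poor nitrogen sources.

Score the fraction of ringed cells in each culture using a fixed criterion, ideally with the sample names hidden. Plot the paired values for each day, and use days as your replicates in any statistical test. Show representative images with matching display settings, and report that Gap1-GFP accumulates at the plasma membrane after the shift to proline.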